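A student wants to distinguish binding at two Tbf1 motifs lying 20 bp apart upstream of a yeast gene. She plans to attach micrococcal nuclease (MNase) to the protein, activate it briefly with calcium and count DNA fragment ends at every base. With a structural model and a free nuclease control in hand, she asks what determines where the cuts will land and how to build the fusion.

Start from the bound domain. The nuclease connects to it through any intervening protein and then the linker.

Suppose that protein is a flexible tail of t residues and the linker has L. An ideal chain's typical span scales as √(t + L). With t = 100, reducing L from 33 to 8 multiplies the span by √(108/133), or about 0.9. Little changes.

Suppose instead that a folded domain holds the terminus away from DNA. At roughly 0.35 nm per extended residue, the same reduction cuts maximum linker reach from about 12 nm to 3 nm. Cutting may vanish.

Neither case sharpens the map. She should keep the established 33-residue linker, triple FLAG included, and try the other terminus for a different pattern. This geometric explanation is plausible but unproven, so short linkers need testing beside the long one, starting with calcium-dependent cutting on a gel.

Resolution then comes from interpretation. After 10–60 seconds of digestion, she computes end counts × genome size / mapped fragments and subtracts the equally scaled control. The average around isolated, oriented motifs, together with individual motif mutations, assigns the cuts.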